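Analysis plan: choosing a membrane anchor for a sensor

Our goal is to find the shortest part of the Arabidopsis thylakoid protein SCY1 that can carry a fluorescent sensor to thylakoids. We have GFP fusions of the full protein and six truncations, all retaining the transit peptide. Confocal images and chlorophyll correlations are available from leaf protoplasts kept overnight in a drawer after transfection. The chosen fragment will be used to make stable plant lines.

Before ranking any fragment, we will repeat the transfections with an illuminated incubation. In darkness even intact SCY1 is imported but remains stromal, so the existing images could lead us to reject every useful anchor.

Donors will grow on a reversed cycle of 12 hours light and 12 hours dark. Each washed transfection will be divided in W5 solution and held at 22 °C for 12 hours during their day, half under growth lights and half covered. We will co-transfect an inner envelope marker and run a soluble stromal control in both conditions. GFP will be correlated with chlorophyll and the envelope marker in about 16 cells per construct and condition.

Covered samples will tell us which fragments are retained at the envelope and which are released into the stroma. Only lit samples will determine the anchor, because release does not guarantee thylakoid delivery. We will select the shortest fragment approaching intact SCY1's chlorophyll correlation in light, expected near 0.7, provided the stromal control stays distinct. Biochemical tests of insertion will precede plant transformation.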